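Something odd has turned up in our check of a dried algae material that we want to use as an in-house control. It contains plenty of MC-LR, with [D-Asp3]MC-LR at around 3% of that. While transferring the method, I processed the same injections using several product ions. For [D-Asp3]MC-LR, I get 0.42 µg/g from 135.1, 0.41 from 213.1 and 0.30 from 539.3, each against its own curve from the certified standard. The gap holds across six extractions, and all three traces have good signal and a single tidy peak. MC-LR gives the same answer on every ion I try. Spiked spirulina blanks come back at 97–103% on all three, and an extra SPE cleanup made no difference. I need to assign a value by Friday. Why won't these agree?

Most likely you have coeluting isomers lacking an Adda backbone methyl (dmAdda variants). They give 135.1 and 213.1, but their 539.3 fragment shifts to 553.3. About 1% of your MC-LR level would explain the gap. Your spiked spirulina lacks them, so it recovers perfectly. Ordinary [Dha7]MC-LR fits poorly, since it should add to 539.3 and little to 213.1.

Reinject extract and standard, adding 375.2, 553.3, 361.2 and 585.3 from precursor 981.5. Expect 375.2 to give about 0.30. Coincident peaks on the other three, beyond anything in the standard, indicate dmAdda variants, though that identity is tentative without standards. Confirm separation from [Dha7]MC-LR, which elutes near MC-LR.

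If 539.3 and 375.2 agree, assign 0.30 µg/g with those as quantifier and qualifier. If not, try a much shallower gradient or a phenyl-hexyl column, though the peak may not split.

If it's unresolved on Friday, assign 0.30 provisionally, specifying 539.3. Don't average the three, and report 135.1 and 213.1 as summed isomers. The material remains a usable control with separate limits for each transition.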